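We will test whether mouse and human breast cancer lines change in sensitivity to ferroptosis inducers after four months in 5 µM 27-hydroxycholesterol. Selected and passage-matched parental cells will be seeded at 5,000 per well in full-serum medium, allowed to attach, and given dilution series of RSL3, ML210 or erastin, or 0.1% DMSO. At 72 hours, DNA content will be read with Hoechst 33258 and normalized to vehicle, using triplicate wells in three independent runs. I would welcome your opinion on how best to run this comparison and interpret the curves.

Let's start with what the plate measures. Hoechst reports the DNA remaining at 72 hours, so we cannot directly separate ferroptosis from arrest or other toxicity. RSL3 can hit proteins besides GPX4, and erastin can slow growth by limiting cystine. To mislead us, though, those effects would have to differ between selected and parental cells and produce matching shifts with two chemically distinct GPX4 inhibitors and a transport inhibitor. That is unlikely except at the highest doses, and a ferrostatin-1 arm will show us where it begins.

Next we can follow the liquids. DMSO scavenges some radicals, but at a matched 0.1% it should do little to membrane lipid peroxidation. Serum supplies selenium, vitamin E and lipids, which can move the curves considerably, but one shared lot makes that a common background. Any 27-hydroxycholesterol left in only the selected wells would mix acute effects with adaptation, so we should plate both populations without it. Hoechst can be pumped out of live cells, but removing the medium and staining after lysis eliminates that difference, along with most DNA from detached cells.

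Finally, we should consider crowding, because dense cultures resist ferroptosis and vehicle normalization does not fully correct unequal growth. Equal seeding and prompt dosing should keep the starting difference small. A plate read at dosing, plus a check that vehicle wells remain in the linear range, will tell us whether it matters.

So we can run the comparison essentially as planned, adding about 1 µM ferrostatin-1 to a parallel dilution series. We fit each run separately and compare IC50 and maximal effect within each selected and parental pair. A reproducible rightward shift, with cell loss rescued by ferrostatin-1, means acquired ferroptosis resistance, and a leftward shift means sensitization. A shift confined to erastin points toward cystine or glutathione handling, while unrescued loss should not be counted as ferroptosis.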